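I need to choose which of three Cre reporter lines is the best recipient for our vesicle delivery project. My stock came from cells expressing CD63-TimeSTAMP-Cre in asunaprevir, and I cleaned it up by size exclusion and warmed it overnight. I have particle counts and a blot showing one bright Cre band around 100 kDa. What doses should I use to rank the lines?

Replace the stock before ranking anything. That band is anchored Cre, so negative wells would say little about your recipients. Further washing or warming is unlikely to free it. Produce vesicles without asunaprevir, harvesting near 48 hours, since cutting seems slow enough to allow packaging. Confirm free Cre at 38 kDa, then give every line the same dilution series based on that signal. Consider a DnaB mini-intein linker (C1A, S155D), which provides more free Cre. Delivery is established only for the intein design, and needs chloroquine, titrated around 50 µM.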